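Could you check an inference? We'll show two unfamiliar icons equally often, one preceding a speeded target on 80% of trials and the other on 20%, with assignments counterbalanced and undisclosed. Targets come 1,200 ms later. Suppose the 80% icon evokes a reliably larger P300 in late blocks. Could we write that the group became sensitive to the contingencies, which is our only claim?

Your design brings to mind measures that stay silent although the capacity is present. In cochlear-implant users, one EEG response disappears, for reasons unknown, at modulations that the brain still encodes. The cue P300 can likewise miss knowledge, probably because people must also use it to prepare. Evidence on that is inconsistent, so claims of knowledge apart from performance need checking with response-time matching and a fast-versus-slow split.

But an extra requirement misleads by hiding real learning, and you would be drawing nothing from an absence. You would have a positive difference between icons that differ systematically only in what they predict. Even if it arose entirely from preparation, people cannot prepare selectively without having picked up the contingency. Use the ordinary subtraction and write your sentence as it stands.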